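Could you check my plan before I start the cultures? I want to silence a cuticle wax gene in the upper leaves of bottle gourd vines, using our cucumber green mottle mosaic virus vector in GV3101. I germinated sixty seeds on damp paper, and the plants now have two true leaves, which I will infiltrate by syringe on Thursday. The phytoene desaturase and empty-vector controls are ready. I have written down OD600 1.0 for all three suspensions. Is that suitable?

Most people would begin at OD600 1.0, and here I would too. That density can sharply reduce silencing when germinated gourd seeds spend many hours immersed in Agrobacterium, where about 0.4 is a better start. You are briefly infiltrating leaves on established plants, so that reason to dilute does not apply. Prepare all three suspensions at 1.0 in your normal infiltration buffer and go ahead on Thursday. Once the phytoene desaturase controls bleach, check the wax gene's transcript in upper leaves by RT-qPCR against the empty-vector plants.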